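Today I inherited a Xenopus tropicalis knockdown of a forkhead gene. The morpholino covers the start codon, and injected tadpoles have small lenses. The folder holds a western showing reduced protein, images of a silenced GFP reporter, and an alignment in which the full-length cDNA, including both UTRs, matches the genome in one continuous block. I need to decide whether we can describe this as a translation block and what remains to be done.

The cDNA aligns without a break, so this gene has no introns. That includes the 5′ UTR, where an intron could easily be overlooked if only the coding sequence had been compared.

With an interrupted gene, I would question the mechanism. An oligo bridging an exon–exon junction can, on limited evidence, cause intron retention through only a dozen or so consecutive paired bases. One lying inside an internal exon can cause skipping even while covering the start codon. Neither a western nor an intronless reporter excludes those outcomes, so I would run RT-PCR from the flanking exons for longer and shorter products.

Here there is no intron to retain and no internal exon to skip. The usual reading stands, and I will describe the reagent as a translation blocker without a splicing assay on this transcript.

Effects on other genes remain possible, so the lens phenotype needs the ordinary specificity controls. I will order a non-overlapping morpholino, compare with control-injected siblings, and attempt rescue with mRNA lacking the binding site.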